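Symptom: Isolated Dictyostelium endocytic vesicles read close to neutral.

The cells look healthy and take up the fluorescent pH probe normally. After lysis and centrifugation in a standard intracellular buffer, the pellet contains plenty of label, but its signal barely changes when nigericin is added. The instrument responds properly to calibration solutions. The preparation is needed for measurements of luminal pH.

Repeat the isolation with monovalent ions below about 25 mM from the moment of lysis. Higher levels can cause aggregation and a loss of acidity that ATP may not reverse. Replace KCl-based medium with 210 mM sucrose, 20 mM HEPES, 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and fresh dithiothreitol. Bring it to pH 7.3 using Tris, avoiding KOH and NaOH. Work cold and fast, and never dilute the sucrose. Because reports are mixed, verify the limit by tracking pH and clumping across osmotically matched salt levels.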